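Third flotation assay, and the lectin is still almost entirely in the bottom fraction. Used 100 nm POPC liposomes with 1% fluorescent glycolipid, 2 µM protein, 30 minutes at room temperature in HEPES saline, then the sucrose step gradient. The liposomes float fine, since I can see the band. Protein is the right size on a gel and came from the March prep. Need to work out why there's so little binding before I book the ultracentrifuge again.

My first bet is missing calcium, if this is a C-type or legume lectin, since your buffer has none. Otherwise, the binding is probably too weak at 1% glycolipid to survive the spin. I'd consider the causes in this order.

- The lectin may need metal ions. Add 2 mM calcium chloride to the incubation and every gradient layer, plus 0.1 to 1 mM manganese chloride for a legume lectin. Check the storage buffer for EDTA.
- The glycolipid may be too sparse for multivalent binding. Try 5 mol% unlabelled glycolipid at 1 to 2 mM total lipid. Capacity matters too, as 0.2 mM of your current liposomes offers only about 1 µM exposed ligand.
- The sugar may be inaccessible. A headgroup dye can mask it, and short glycans can sit too close to the bilayer. Use natural glycolipid or a longer spacer, with 0.1% rhodamine-PE to track the band.
- Sucrose may compete, particularly with a glucose or mannose binder. Switch to iodixanol or Nycodenz if so.
- The March prep may be inactive, which a gel won't reveal. Try a fresh aliquot or repurify, and spin it for 10 minutes at 16,000 g first, since aggregates also end up at the bottom.

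You can separate these in an afternoon. First test the protein against a known ligand, by glycoprotein binding or haemagglutination, with and without calcium. Then mix it with 0%, 1% and 5% unlabelled glycolipid liposomes alongside your current batch, and follow aggregation by DLS or turbidity at 450 nm. Repeat the best condition with your highest sucrose concentration, and separately with 50 mM of its known inhibitory sugar to confirm specificity. Aggregation needs a multivalent lectin, so use a glycolipid plate binding assay if yours has a single site.

Book the centrifuge once something binds. If it binds at the bench but still won't float, it is probably dissociating during the run, and SPR on captured liposomes will suit it better.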